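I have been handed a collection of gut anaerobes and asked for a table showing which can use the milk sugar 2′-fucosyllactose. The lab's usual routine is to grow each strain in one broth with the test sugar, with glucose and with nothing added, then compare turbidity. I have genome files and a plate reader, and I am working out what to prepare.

A quick table could label real users as incapable because of the broth I happened to choose. Clostridia can show no benefit from this sugar in Reinforced Clostridial Medium yet consume it in yeast-Casitone. Healthy glucose cultures would not warn me, since they need no fucosidase. The evidence comes from a single species, so I must check my own strains.

I will therefore prepare both media with 1% substrate, each with sugar-free, glucose and sterile controls, plus a known user. After 48 hours I will subtract the sugar-free curve areas and compare the gains with replicate spread. Even flat cultures need acid measurements and thin-layer chromatography beside substrate, lactose and fucose standards.

I can write "user" when disappearance accompanies extra growth or fermentation in either medium. "Use not detected" requires intact sugar in both and a working positive control. One negative growth comparison earns only "undetermined".

If a negative strain carries a GH95 fucosidase, I will check for a secretion signal and a fucosyllactose transporter before making a third broth. With neither, the gene gives me little reason to blame the medium.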